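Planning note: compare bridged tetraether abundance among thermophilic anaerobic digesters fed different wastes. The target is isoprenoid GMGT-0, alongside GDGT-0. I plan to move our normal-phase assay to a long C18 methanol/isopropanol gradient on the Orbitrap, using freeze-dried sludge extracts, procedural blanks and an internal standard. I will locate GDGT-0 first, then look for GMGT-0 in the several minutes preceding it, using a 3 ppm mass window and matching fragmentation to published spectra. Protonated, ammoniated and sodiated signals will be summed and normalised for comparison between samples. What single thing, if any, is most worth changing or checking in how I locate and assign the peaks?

The bridge costs two hydrogens, so I am looking for protonated GMGT-0 near m/z 1300.307, against 1302.323 for GDGT-0. Incomplete extraction from sludge could reduce either signal, and changing salt loads could move it between adducts, but neither changes its identity. Summing adducts and normalising help with quantification, while the blanks cover laboratory contamination.

What else reaches the column with that formula? GDGT-1 and monounsaturated GDGT-0 are both exact isomers, so 3 ppm cannot exclude them. Normal phase separates GMGT-0 well from the ordinary GDGTs, but I lose that retention evidence on moving to C18. As I recall, GDGT-1 then runs slightly after GDGT-0, while bridged and unsaturated species run earlier. My window is therefore plausible, but it could contain the wrong isomer, and I cannot be sure of the offset on this gradient. Unsaturation could also vary with feedstock and mimic the difference I want to measure.

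Does fragmentation settle it? An unbridged tetraether can lose one biphytanyl chain, giving ions around m/z 741 or 743, whereas the bridge ties the chains together and suppresses that loss. A strong, clean spectrum of the protonated molecule should distinguish them. However, the water and glycerol-related losses are shared, so much of the evidence for the bridge is an absence. A weak isomer peak could match simply because its chain-loss ions fall below detection, and a poorly fragmenting sodium adduct would help little. Conversely, a coeluting isomer could contribute those ions and make me reject real GMGT-0.

The remaining risk is assigning an isomer from an assumed retention window and missing fragments, and our existing assay offers independent evidence. Before retiring it, I will collect the GMGT-0 peak from a rich extract and inject it on C18, alone and spiked into sludge extract, to fix its retention time and reference spectrum.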